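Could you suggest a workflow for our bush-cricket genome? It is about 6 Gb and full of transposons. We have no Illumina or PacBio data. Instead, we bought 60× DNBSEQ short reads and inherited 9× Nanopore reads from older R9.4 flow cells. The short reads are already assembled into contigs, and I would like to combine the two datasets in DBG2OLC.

People usually load every contig, but collapsed repeats then tie unrelated long reads together, whichever instrument produced them. Graph contig depth against length and take single-copy depth from where the long contigs concentrate. Supply only those exceeding about 300 bp at roughly 0.5 to 1.5 times that depth, trying a lower minimum if your insect is heterozygous. Most contigs may go, yet the assembly can gain length and continuity because the Nanopore reads retain their sequence. Support for this is narrow, so compare N50, length and BUSCO against an otherwise identical unfiltered run.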